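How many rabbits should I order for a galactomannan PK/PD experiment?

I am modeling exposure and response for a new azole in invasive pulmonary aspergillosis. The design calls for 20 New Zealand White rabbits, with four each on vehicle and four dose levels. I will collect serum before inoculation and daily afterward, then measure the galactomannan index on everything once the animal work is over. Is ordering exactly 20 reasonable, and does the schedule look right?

Change the assay timing first: you need each rabbit's baseline result while you can still replace it. Some run high before infection and never come down. They resemble drug failures, baseline subtraction cannot be trusted to recover their response, and dropping them later could easily halve a group of four.

Measure the index before catheter surgery. Write down your cutoff first, beginning with 0.5 and checking that it suits your uninfected rabbits. Redraw any positives and replace those that remain above it. Repeat no more than a day before inoculation, and hold randomization until you have read the plate. Your daily samples can wait for a blinded batch.

Expect to screen N/(1 − p) animals, where N is the number needed and p is the fraction rejected. If a third were rejected, filling 20 places would take 30 on average, and several more for reasonable assurance. The true rate is poorly known, the cause is unsettled, and screening has not been formally evaluated. Your supplier's rabbits may all be negative, so estimate p from a first shipment before buying many extras.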